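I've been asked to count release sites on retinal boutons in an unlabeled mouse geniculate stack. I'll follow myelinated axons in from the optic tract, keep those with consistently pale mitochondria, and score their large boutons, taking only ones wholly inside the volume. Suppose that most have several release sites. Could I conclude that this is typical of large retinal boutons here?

Clipped boutons would lose sites, but mine will all be complete.

I am, though, recognizing a cell type by appearance, which misleads whenever a second population in the pool looks the same. In the geniculate that can be F2 boutons, the dendritic terminals of interneurons, which may be just as large and pale. Labs differ on how much they intrude, so anyone picking boutons off a relay dendrite should check for incoming synapses or an interneuron parent before calling them retinal.

That mistake needs dendritic terminals among the candidates. Every one of mine will be reached along an axon from the optic tract, so there can't be any. I'll score as planned, and that result would support saying that large retinal boutons in this sample usually have several release sites.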